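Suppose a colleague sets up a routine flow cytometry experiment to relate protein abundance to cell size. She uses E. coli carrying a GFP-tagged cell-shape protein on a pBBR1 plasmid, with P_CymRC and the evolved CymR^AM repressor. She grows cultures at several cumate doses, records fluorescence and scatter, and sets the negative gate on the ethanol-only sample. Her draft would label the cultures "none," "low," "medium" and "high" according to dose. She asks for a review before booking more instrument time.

Rebuild the circuit with serine 110 and alanine 171 restored in the repressor, and repeat the series before assigning those labels. The evolved S110G and A171V substitutions increase uninduced expression and together make small doses induce strongly. This is a property of the cells, so it applies on a cytometer as it does on a plate reader. Gating on the ethanol sample defines its leak as negative, while the "low" and "medium" cultures may sit close to "high."

Make both edits in the existing codon-optimized gene, retain P_CymRC, and verify the plasmid by sequencing. The revertant gives a wider titration and a lower background than the evolved circuit. It is also tighter than the canonical cassette, which makes it the better replacement.

Grow evolved and reverted constructs in triplicate for 24 hours at 37°C in LB with 0.5% NaCl. Cover 2.5 to 200 µM cumate, dissolved in ethanol, and include a culture given the same volume of ethanol alone.

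Acquire all samples at fixed settings. Use GFP-free cells to define autofluorescence, and report each sample's median fluorescence minus the median of those cells. Where the uninduced samples overlap the GFP-free population, compare them by western blot.

Take the revertant if it is tighter and reaches the abundance required. Failing that, choose on dose range. Should both have too much background, single-copy integration is worth testing, although its effect on leak is unproven, and another induction system is the alternative.

Because cell size is a physiological readout, also run an empty circuit and a circuit-free backbone, each with and without cumate. An empty circuit can itself shift a host's proteome, and these controls will show whether circuit or inducer affects size here.

Finally, relabel "none" as "uninduced," since the revertant still expresses a little, and plot the size measurements against measured fluorescence instead of dose.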